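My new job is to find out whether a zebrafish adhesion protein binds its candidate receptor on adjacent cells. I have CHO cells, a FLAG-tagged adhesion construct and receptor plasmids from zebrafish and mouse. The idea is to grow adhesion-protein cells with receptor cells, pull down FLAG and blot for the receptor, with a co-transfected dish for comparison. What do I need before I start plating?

I need a way to interpret an empty lane. With β8 integrin overexpressed in HEK-293T cells, Nrp1 from next door shows up in the precipitate only if the integrin cells make Nrp1 too. Those blots are unquantified, and my fish proteins may behave differently, but I shouldn't equate a blank with same-cell binding.

So beside the planned mix I'll grow cells carrying bait plus mouse receptor with zebrafish-receptor neighbours, mixing a day after transfection and harvesting two days later. My antibody must see the fish receptor and give nothing in lysate containing only the mouse one. Each mix gets an empty-vector-neighbour control for antibody specificity and a pooled-lysate control for binding in the tube. I'll divide receptor signal by recovered FLAG signal.

If the simple mix is positive with clean controls, it suffices. Comparable signal in a control rules out a trans claim, and two blank co-cultures mean none was detected. If only the supplemented mix is positive, I'll report evidence of trans association requiring receptor in the bait cells, noting that protein or plasmid transfer remains possible.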